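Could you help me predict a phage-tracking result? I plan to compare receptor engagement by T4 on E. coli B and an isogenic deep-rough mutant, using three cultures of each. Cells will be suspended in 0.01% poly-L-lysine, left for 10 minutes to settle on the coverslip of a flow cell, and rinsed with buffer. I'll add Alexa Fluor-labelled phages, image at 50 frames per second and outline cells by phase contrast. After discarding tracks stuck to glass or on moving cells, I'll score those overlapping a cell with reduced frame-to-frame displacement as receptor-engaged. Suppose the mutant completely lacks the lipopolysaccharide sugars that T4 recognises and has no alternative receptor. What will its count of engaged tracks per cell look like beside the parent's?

The score responds to a fluorescent particle slowing within a cell's outline, whatever is holding it there. Chance overlap should contribute modestly: free T4 moves roughly 0.4 µm per frame, so a passing phage seldom appears slow for several consecutive frames.

The larger concern is the mounting step. Suspending bacteria in poly-L-lysine coats their exposed surfaces as well as the glass, and a buffer rinse removes little of a polymer held by many charges. T4 is net negative at neutral pH, so the attraction that anchors the cells can also capture phages. The deep-rough mutant retains its anionic lipid A and will take up the coating too. Discarding glass-bound tracks does not remove these events, because they really are on cells. At 100 µg/mL, there is ample polymer to make this background comparable to receptor binding.

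The mutant will therefore probably show a substantial count of engaged tracks, possibly approaching the parent's, despite having no receptor. The exact ratio needs measuring, but similar counts would not demonstrate receptor-independent recognition. Coat the coverslip alone, rinse away free polymer, and then add untreated cells. Confirm the difference with a bulk adsorption assay without poly-L-lysine, in which the mutant should bind very little.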